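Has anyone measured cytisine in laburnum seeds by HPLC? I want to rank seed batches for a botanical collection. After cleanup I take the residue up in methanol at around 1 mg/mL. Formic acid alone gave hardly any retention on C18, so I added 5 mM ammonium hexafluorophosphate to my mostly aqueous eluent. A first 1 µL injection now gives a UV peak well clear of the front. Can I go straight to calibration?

First find out whether that peak looks the same every time. You are now retaining a protonated base by means of a chaotropic counterion, and there is little of it available. Under those conditions, a methanol plug smaller than a thousandth of the column's liquid volume can produce a different distorted profile on each run. Good retention does not exclude this, and neither does a straight calibration line.

Your best protection is to take the residue up in mobile phase and use 20 mM ammonium hexafluorophosphate, which is 3.26 g per liter of the aqueous component. Have 0.1% formic acid throughout, start at 5% acetonitrile and 25 °C, and match the standards' solvent to the samples'. Anyone stuck with both methanol and 5 mM should reduce the injection to 0.5 µL.

Next, set the retention. Less acetonitrile or a cooler column holds the compound longer, and the reverse speeds it up. Use those controls before taking salt away.

Then choose your most concentrated seed extract and run it about six times with the final diluent and volume. Lay the traces over one another and examine shoulders, tailing, widths and areas. If all agree, calibrate.

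If the profile wanders, put the same amount of cytisine on the column from methanol and from mobile phase. Follow that with several volumes containing an identical mass. This separates trouble caused by the solvent from trouble caused by too much analyte. Should a second peak appear, compare its UV spectrum with cytisine's before counting it as another compound, bearing in mind that related alkaloids can look alike.

I am extrapolating from thin evidence on nicotine, and the mechanism is unresolved, so cytisine may need different amounts. Also, keep this eluent for UV work. HILIC with ammonium formate is a better candidate for identifying the alkaloids by mass spectrometry.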